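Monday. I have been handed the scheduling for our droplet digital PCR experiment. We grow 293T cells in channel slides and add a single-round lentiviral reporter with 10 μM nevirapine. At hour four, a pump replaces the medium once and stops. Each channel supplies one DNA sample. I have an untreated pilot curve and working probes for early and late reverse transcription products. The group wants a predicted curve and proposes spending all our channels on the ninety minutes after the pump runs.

My first thought was that the waiting particles would all take off together. But the pump only tells me when the medium changed. After this dose and duration, I should predict a flat or slowly climbing count for several hours, with late products hit hardest. Ninety minutes could miss recovery entirely.

The arithmetic also argues for caution. Relative synthesis is about 1/(1 + C/K), where C is the remaining drug and K is near 0.1 μM, so 1% carryover would halve it. Decay at roughly 0.3 per hour would leave about a third of the stalled particles. I cannot simply correct for decay, because that still tends to overpromise, and I cannot claim carryover is the cause without testing it.

Here is what I need to do.

First, I will divide the channels into untreated, pulsed and continuously treated sets, all on the same pump program. The last set tells me how much DNA leaks through the block.

Second, I will count both products at the exchange, every hour afterward and the following morning. That last sample helps separate delay from permanent loss.

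Third, I will express copies per cell relative to one untreated reference and compare the slope after exchange with the untreated initial slope. Giving each curve its own maximum would conceal a shortfall.

Fourth, I will vary dose, exposure time and number of flushes. If extra flushing helps, I will suspect carryover. If longer exposure deepens the deficit, I will suspect particle loss.

Finally, if I fit a model, I will examine the residuals after exchange separately. If it overshoots, I will try a lag or a fraction that never restarts, then test it on a schedule I held back.

The evidence behind my prediction is narrow, and these slides may wash better than dishes. I will call the start synchronized only if the DNA rises promptly. Reporter expression days later cannot tell me that.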